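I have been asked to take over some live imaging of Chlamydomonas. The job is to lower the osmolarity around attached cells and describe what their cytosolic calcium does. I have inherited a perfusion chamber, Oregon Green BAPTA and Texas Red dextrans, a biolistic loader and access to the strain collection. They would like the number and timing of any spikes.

My first instinct is to pick a wall-deficient mutant and let it swell. That would probably buy me flat traces. Such cells can be more sensitive to salt yet unresponsive to dilution, so I need a walled wild type. Perhaps wall-membrane contacts help with sensing, but that is unproven and the evidence is sparse. I can check by running both types together.

After loading, I will allow two hours for recovery and choose motile cells. A gentle dilution is unlikely to trigger anything, so I will go straight from buffer to deionized water with 50 µM CaCl₂, filming at four frames per second.

These dyes give bumps of only around 6%. I will therefore smooth green/red lightly, fit its baseline by asymmetric least squares, and accept anything staying over 1.03 times baseline for two frames. Resting traces will tell me how much noise gets through.

In responders, I expect about four brief spikes in the first minute, starting after roughly fifteen seconds. Removing outside calcium with EGTA should all but erase them.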